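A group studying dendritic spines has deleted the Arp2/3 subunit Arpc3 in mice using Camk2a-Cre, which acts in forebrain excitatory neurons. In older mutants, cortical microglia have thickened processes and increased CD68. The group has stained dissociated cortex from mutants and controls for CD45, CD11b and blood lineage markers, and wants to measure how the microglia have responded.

Each dot's position reflects that cell's own surface proteins. Microglia that themselves develop without Arp2/3 can remain CD45-low while a subset loses much of its CD11b and escapes the usual gate. Here the deletion is neuronal, so the microglia retain Arp2/3 and are responding to altered neighbors. Such responses generally preserve or raise CD11b and may raise CD45. The conventional gate therefore follows. Select live singlets, exclude CD3, CD19, Ly6C and Ly6G, and take CD11b-positive, CD45-low-to-intermediate cells. Compare both markers' median intensities between genotypes, using one value per marker per mouse.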